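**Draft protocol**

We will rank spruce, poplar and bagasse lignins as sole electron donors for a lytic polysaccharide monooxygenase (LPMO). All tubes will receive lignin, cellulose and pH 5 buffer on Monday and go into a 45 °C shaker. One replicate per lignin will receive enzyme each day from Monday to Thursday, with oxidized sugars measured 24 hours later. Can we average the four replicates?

**Comments**

These replicates wait for different lengths of time after mixing. Where components can react, each added day may leave less of the starting material. Culture medium containing keto isoleucine, for instance, can lose riboflavin without any cells present, apparently by accelerated decay.

Your enzyme-free slurries resemble that unused medium. With wheat-straw lignin, a warm day alongside cellulose can cut subsequent oxidation by an unknown route. If yours behave similarly, the averages will be low, and the ranking may partly reflect tolerance of soaking. This remains a suspicion, since your materials differ and findings conflict between laboratories. Make simultaneous addition of fresh lignin, cellulose and enzyme your default.

1. Weigh all the lignin on Monday, but leave it dry and unwashed.
2. Each day, assemble one complete reaction per lignin, keeping the time from wetting to enzyme short and equal.
3. Check each lignin separately with replicate tubes held for three days, run beside fresh ones for the same 24 hours with enzyme.
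4. Average the freshly assembled replicates. Permit advance mixing in future only if blank-corrected yields from held and fresh tubes agree.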